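A water microbiologist would naturally assume that colonies growing after a harsh disinfectant treatment are the hardy mycobacteria being sought. Yet treatment only thins out their competitors, whose survivors can fill plates from stagnant water and inflate the count. A contributor that has been limited may still make up most of a total.

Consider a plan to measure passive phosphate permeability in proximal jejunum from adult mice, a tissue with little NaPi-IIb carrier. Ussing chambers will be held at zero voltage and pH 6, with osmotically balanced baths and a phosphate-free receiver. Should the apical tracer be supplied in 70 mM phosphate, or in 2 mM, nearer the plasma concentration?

This plan also trusts a limited contributor to be absent, and will overcount if it is present. Arriving phosphate corresponds to the colonies, and phosphate carried through cells to the surviving competitors. Including it raises the apparent passive permeability.

Scarcity and saturation restrict a carrier, but at low millimolar concentrations diffusion may deliver even less. Jejunal flux is biased towards absorption at 2 mM and roughly even at 70 mM, so use 70 mM. In adjacent pieces, swap the baths so that both phosphate and tracer start basolaterally. Call the flux paracellular once the directions match. If absorption remains higher, calculate permeability from the reverse flux divided by donor concentration.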